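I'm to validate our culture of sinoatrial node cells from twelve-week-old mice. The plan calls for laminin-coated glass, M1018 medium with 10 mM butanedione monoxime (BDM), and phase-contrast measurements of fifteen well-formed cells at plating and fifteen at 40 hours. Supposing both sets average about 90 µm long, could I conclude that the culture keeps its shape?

What gets measured is chosen afresh each time. If the eligible part changes, the comparison follows that part and can miss a change in the whole. A skull opening in a growing minipig misleads similarly: months later it frames different cortex, so labelled sites hidden under bone seem to have stopped expressing.

My opening is "well-formed". It might admit most cells at plating and only a remnant later, making a deteriorating dish look stable. I could conclude only that fifteen good cells remained.

In fact, these cells can shorten and round up in BDM much as in unsupplemented medium, for unknown reasons, while a few still look fresh. I'll try 20 µM (S)-nitro-blebbistatin, which can preserve both length and spindle fraction. Since laboratories disagree, I'll split three isolations among that, BDM and no drug, and photograph random wide fields at 0 and 40 hours. I'll report midline length, cells per field, and spindles as a percentage of all cells, including round ones.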